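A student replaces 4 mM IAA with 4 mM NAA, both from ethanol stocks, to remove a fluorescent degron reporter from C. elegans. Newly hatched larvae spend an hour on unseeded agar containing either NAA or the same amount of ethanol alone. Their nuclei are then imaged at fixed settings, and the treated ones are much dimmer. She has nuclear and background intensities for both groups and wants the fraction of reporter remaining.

A difference between treated and control worms reflects everything that differs between their plates. With growing bacteria, that can include food, because 4 mM IAA or NAA in ethanol supports poorer lawns than NAA's potassium salt in water. These plates are unseeded and their ethanol is matched, so neither food nor solvent differs, and the usual calculation applies.

Each intensity is I = B + kP, where B is background, P is reporter abundance and k is fixed by the imaging settings. Subtracting background leaves kP, and dividing cancels k. The fraction remaining is therefore mean treated (I − B) divided by mean control (I − B).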